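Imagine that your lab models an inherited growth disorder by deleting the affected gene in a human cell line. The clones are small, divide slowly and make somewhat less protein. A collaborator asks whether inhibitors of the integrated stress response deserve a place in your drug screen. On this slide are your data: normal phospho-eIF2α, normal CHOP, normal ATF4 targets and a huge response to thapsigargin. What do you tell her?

Measure ATF4 translation before you answer. Cells that have lived with slight stress for weeks can look normal on every marker here. And that thapsigargin lane? Hearing a shout doesn't prove you could hear a whisper.

So give the cells a red fluorescent protein downstream of ATF4's two upstream open reading frames. Add GFP, on its own copy of the same promoter, to account for transcription and overall translation. Run about five thousand cells per sample through the cytometer, on four different days. Take red over green for each cell, find the median, and divide by the median for that day's vehicle-treated parent.

You want three things. The value should stay above one across clones, ISRIB should pull it back, and replacing the gene should pull it back too. Make sure you aren't just watching green fade. Experience with this assay is slim, so those controls must carry the argument.

If all three hold, include the inhibitors. But test each defect separately, because blocking an active pathway may correct cell size and leave growth as slow as ever.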